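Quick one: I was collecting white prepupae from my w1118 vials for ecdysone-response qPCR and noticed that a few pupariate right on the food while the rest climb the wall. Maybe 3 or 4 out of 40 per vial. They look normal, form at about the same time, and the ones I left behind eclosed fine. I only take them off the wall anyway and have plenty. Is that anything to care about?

No, that's normal. A few larvae pupariate on the food in healthy vials, and 3 or 4 out of 40, with normal timing and eclosion, is nothing to worry about.

Keep taking yours from the wall. The white prepupal stage is brief enough to keep your qPCR samples well synchronized, so just skip any that have started to tan.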